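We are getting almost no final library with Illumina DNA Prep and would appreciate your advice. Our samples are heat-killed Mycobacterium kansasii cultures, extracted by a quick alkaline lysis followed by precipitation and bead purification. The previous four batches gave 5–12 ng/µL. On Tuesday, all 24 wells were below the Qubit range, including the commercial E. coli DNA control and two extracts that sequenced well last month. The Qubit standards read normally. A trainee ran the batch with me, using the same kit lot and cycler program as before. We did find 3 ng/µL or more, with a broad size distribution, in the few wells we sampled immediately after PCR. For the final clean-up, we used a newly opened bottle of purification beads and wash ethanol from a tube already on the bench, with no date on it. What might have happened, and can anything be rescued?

My best bet is the undated wash ethanol. If it had evaporated or was made too weak, it would have washed the DNA off the beads in every well. Your post-PCR readings place the loss in the final clean-up, and the failed controls clear the extraction.

The causes to consider, in order, are:

1. The ethanol was too dilute, or the tube held something else. Make 80% fresh from absolute ethanol on the day.
2. The double-sided selection went wrong. The library stays in the supernatant after the first bead addition and is on the beads after the second, which is easy to confuse. Ask the trainee to talk through the volumes and transfers.
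3. The new beads were poorly mixed, previously frozen or faulty. Warm them to room temperature, vortex thoroughly and confirm that they are the right product.

To distinguish these within an hour, clean up aliquots of ladder or spare library at 1.8× using new beads with old ethanol, new beads with fresh ethanol, and known good beads with fresh ethanol. Compare recovery by Qubit. Failure of only the first implicates the ethanol, while failure of the first two implicates the beads. If all three work, handling is likeliest.

For rescue, keep every plate and tube from Tuesday. Leftover PCR product is your best source and just needs a proper clean-up. Supernatants or washes saved by well may also hold library, which you can try rebinding with good beads. If the final beads remain, re-elute them in resuspension buffer, in case overdrying hindered elution. You could also try five or six PCR cycles on the final eluates with P5/P7 primers, accepting more duplicates.

If everything went into shared waste, remake the libraries from your extracts, taking the E. coli control and two samples through first. Next time, hold back 5 µL of PCR product and keep the supernatants until you have the final readings.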